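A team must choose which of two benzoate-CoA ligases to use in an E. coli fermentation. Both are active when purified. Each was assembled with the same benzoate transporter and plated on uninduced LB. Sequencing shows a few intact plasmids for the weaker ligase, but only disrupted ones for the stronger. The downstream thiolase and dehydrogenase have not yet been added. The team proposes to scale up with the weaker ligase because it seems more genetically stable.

Sequenced colonies reveal only the constructs that cells survived carrying, and uninduced cells on LB can still express genes and encounter trace substrates.

**1. Do these reads show which ligase suits the fermentation?**

They do not, because the ligases were judged in an incomplete pathway. With import and activation but no outlet, benzoyl-CoA may accumulate at the expense of free CoA. The stronger ligase could have failed precisely because it works well.

**2. How can the team make a fair choice?**

They should assemble each ligase with the transporter, thiolase and dehydrogenase on a single plasmid. The added enzymes form thioesters that hydrolyze more readily, returning CoA. Even modest activity may balance the tiny input, so four genes can be easier to clone than two. Production and stability should then be compared in these complete strains.

**3. What needs checking before scale-up?**

Each clone needs sequencing, a thioester formation assay and an uptake test against a transporter-free control, since losing either function also relieves toxicity. The CoA explanation lacks direct measurement, but better recovery of the failed pair on defined medium would support it.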